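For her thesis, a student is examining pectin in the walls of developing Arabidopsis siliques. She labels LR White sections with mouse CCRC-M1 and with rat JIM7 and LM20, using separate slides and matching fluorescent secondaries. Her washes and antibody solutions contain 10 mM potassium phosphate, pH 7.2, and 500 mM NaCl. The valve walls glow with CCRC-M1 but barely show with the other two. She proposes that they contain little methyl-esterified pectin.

**1. Does the good CCRC-M1 image justify her proposal?**

No. It shows only that the conditions suit CCRC-M1. JIM and LM antibodies may bind poorly or variably in 500 mM NaCl, so she should test salt before doubting the tissue or her anti-rat secondary.

**2. What exactly should she change?**

She should lower NaCl to 100 mM (5.84 g/L) for every JIM7 and LM20 wash and for their secondary dilution. Doing so for blocking and primaries is an added precaution. CCRC-M1 stays at 500 mM. Each antibody's buffer should be reported and kept uniform across samples.

**3. How can she tell whether salt was responsible?**

Because the recommendation reflects just one laboratory's practice, she should try both concentrations on replicate adjacent sections with the same lots, dilutions, times and exposure. Both need positive tissue and no-primary controls. Specific signal regained at 100 mM implicates salt and calls for relabeling. Positive tissue that is faint in both points toward the primary or secondary. Valves that stay faint beside bright positive tissue at 100 mM have few accessible epitopes, which still does not prove that pectin is scarce.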